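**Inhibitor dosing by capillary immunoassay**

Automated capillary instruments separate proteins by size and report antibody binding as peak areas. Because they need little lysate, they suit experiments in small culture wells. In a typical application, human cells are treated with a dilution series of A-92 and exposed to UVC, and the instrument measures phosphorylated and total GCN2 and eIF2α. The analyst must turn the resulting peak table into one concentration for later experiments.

Base the choice on the phospho-Ser51 peak area divided by that of total eIF2α, including unirradiated wells at every dose. Select the lowest concentration that abolishes the UV-induced gain without elevating the unirradiated ratio.

The GCN2 Thr899 peak can mislead on any instrument, because autophosphorylation may continue when A-92 has already blocked substrate phosphorylation. A curve fitted to it can suggest inactivity or favour doses that themselves raise phospho-eIF2α. This behaviour has not been seen consistently across laboratories, so confirm the selected dose against irradiated GCN2-deficient cells.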